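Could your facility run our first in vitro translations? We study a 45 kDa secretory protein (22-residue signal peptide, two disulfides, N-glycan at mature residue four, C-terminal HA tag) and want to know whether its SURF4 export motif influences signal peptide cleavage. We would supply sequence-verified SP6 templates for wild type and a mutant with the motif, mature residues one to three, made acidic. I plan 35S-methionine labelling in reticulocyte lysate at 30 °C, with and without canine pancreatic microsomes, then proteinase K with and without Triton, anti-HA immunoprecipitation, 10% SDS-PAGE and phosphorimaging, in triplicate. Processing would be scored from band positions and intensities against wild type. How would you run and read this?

I'll start with what each band would contain. Reading cleavage from a downward shift works when losing the signal peptide is the only change in mass, but these microsomes will also glycosylate your protein. Removing 22 residues subtracts roughly 2.4 kDa, while one core glycan adds roughly 2 to 3 kDa. At 45 kDa on a 10% gel, fully processed protein could therefore sit almost on top of untouched precursor.

Would proteinase K resolve that? It identifies chains inside the vesicles, and Triton confirms that protection depends on membranes, but a protected chain need not be cleaved. Comparison with wild type doesn't settle it either. Your substitutions lie immediately beside the glycosylation site and could change its occupancy (though results on such acidic substitutions differ between labs), while a retained signal peptide could hold that site too close to the membrane for glycan transfer. An uncleaved, unglycosylated mutant might then resemble processed wild type, and a poorly glycosylated mutant might seem better cleaved.

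The disulfides worry me less, since cleavage generally precedes oxidative folding and the gel can be run reduced. The C-terminal tag is retained either way, so immunoprecipitation should recover both forms. Losing the initiator methionine lowers the signal, but by an amount predictable from the sequence. Nor does the lack of ER export matter for asking whether these residues affect cleavage.

I'm fairly confident that band positions alone risk misleading you, so I would run your plan with two additions. First, I would split the immunoprecipitates, including the protease-protected samples, and treat half with PNGase F. Second, I would translate a signal-less version of each construct to run beside its own precursor, confirming that the gel separates them and allowing for acidic residues altering mobility. I would then score cleavage as the methionine-corrected mature fraction of protected, deglycosylated protein.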